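When an incidental trait contributes to a score, groups that differ in that trait seem to differ in whatever the score claims to measure.

In calcium imaging, slow frames from a small, fixed set of neurons give low estimates of how strongly activity propagates. Two animals with identical dynamics can thus score differently because more cells were recorded in one.

In yeast, volume gained before commitment to division is used to judge division control. But gain depends on growth rate as well as waiting time, so a sluggish mutant seems to commit early even when it waits normally.

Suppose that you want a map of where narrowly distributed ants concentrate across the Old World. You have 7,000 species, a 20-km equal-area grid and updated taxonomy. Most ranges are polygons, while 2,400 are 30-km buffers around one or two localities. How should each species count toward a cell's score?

Any weight based on mapped area, A, inherits a second influence, the completeness of the records, which can create differences by itself.

| Score | Intended property | Other input |
|---|---|---|
| Propagation estimate | Neural dynamics | Neuron count |
| Volume gain | Division control | Growth rate |
| 1/A | Rarity | Missing localities |

The customary 1/A would overweight barely recorded ants and present their collecting sites as hotspots.

The analogies don't supply the cure, which comes from experience with ant maps: damp on a scale far exceeding the buffers. Sum 1/(A + c), beginning with c = 60,000 km², some twenty buffer areas. A single-site species still counts 17 times as much as one spanning a million km². Since c is unvalidated, test widely spaced values from zero to 120,000, and retain the smallest that largely dissolves isolated specks while leaving well-known small centers.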